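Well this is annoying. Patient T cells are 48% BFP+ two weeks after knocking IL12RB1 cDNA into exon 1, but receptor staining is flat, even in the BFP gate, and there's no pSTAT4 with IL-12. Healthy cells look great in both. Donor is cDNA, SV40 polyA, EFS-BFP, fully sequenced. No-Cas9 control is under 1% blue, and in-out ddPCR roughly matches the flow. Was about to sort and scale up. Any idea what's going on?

Hold off on scaling up, since sorting will only give you more blue cells without receptor. The integration looks real, but BFP has its own promoter and says nothing about IL12RB1 expression. My leading suspect is EFS suppressing the endogenous promoter next door, which the polyA need not prevent. This varies by locus, so it needs testing. Next is poor expression of an intronless cDNA, or an insertion that disrupts regulatory sequence or the intended start codon and signal peptide.

First, restimulate patient and healthy cells side by side with CD3/CD28 for two to three days and restain, since the receptor depends on activation. Meanwhile, sort a few BFP+ cells for transgene-specific RT-qPCR, with DNase and a no-RT control, and compare with healthy IL12RB1 levels.

If RNA is low, compare your donor with one lacking EFS-BFP, in patient or IL12RB1 knockout cells so that native receptor can't hide a failure. Rescue would implicate the cassette. If it stays low, try adding an intron or WPRE with a bGH polyA, or move to an intron 1 splice acceptor design. Long-read sequencing across the allele would also catch concatemers, which in-out ddPCR can miss.

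If RNA is normal, sequence the transcript for missplicing or an upstream ATG, and express the same cDNA from a lentivirus to check that it reaches the surface and restores pSTAT4.

You may not need a marker in the rebuild, since you can sort on the restored receptor. If you want one, use cDNA without its stop codon, then P2A-BFP and polyA, with no internal promoter, so both proteins come from one transcript. Check that the blue and receptor-positive fractions agree. Scale up once IL-12 gives you pSTAT4.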